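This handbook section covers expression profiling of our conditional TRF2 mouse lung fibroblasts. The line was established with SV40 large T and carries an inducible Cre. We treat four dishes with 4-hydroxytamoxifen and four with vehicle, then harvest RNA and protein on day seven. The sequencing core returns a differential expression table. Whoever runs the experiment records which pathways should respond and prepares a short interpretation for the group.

1. Predict increased p53 targets and halted growth, because sustained uncapping can outweigh large T's inhibition of p53.
2. Blot for loss of TRF2 and RAP1, since undeleted cells dilute the response.
3. Test the ranked table for Hallmark p53 enrichment. Check Mdm2 and Gdf15 alongside Cdkn1a, which can also rise independently.
4. Measure induction by qPCR against vehicle dishes, as the limited evidence supports only a direction.
5. Review these results before attributing anything to p53 inactivation, because immortalization left the gene in place.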